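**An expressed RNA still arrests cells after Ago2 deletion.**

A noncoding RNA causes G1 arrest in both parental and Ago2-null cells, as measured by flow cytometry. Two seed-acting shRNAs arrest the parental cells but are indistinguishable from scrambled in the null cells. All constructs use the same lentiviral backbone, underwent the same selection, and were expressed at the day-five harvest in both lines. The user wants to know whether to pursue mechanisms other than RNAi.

This result can mislead when the positive control is a transfected siRNA, which may lose its seed effect without Ago2 even though expressed hairpins retain theirs. That discrepancy varies among labs, so check the control data for each line you use.

Here the controls were expressed just as the test RNA was, and both stopped working. The deletion therefore does block seed activity delivered by this route. Take the result at face value, report the persistent arrest as evidence against RNAi in these cells, and go on to other mechanisms.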